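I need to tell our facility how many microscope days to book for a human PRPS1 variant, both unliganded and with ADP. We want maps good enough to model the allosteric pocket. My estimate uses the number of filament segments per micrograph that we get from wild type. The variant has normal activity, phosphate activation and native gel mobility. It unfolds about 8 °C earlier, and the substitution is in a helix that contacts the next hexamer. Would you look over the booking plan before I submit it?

Book a short screen before committing those days. Your estimate assumes filaments, but the contact-site substitution and earlier unfolding both suggest planning for free hexamers. Normal kinetics cannot reassure you when the building block is itself active, and gel mobility does not establish long polymers on a grid. You could collect for days and have the tracer return almost nothing from perfectly usable images.

First, check the residue against the filament structure. Include contacts through the backbone and movements that accompany stacking.

Second, confirm the stability difference in one run, with a nonpolymerizing control if you own one. Your ΔTm, variant minus wild type, is about −8 °C. That is only a warning, since a loosened domain could give the same shift.

Third, check solubility with and without ADP, and freeze each condition separately. Prepare wild-type partners with the same buffer and protein concentration.

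Fourth, and most important, process the screen as single particles. Size the blobs to a hexamer, set the box to 1.5–2 times its longest axis and include a larger pick for two hexamers. Do not impose helical symmetry. Look through raw images and reference-free classes, and add tracing for any condition that actually contains filaments. If only wild type has them, a concentration series or mass photometry can help show whether weak association or grid damage is responsible.

Finally, calculate the booking for each condition from its dominant species. Divide the target particle count by the usable particles per micrograph, then divide by micrographs per hour and add setup time. Do not borrow the ADP yield for the unliganded sample, because ligands can change assembly.

I cannot predict your populations. The precedent is preliminary and comes from another enzyme, and some interface variants assemble well. The screen will give you a number you can defend.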